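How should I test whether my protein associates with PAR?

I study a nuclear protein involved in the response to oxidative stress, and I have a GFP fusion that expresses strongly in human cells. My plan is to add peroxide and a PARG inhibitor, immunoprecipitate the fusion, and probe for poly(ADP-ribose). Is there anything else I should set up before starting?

All the PAR on such a blot is made by the very cells that overexpress your bait, so the bait can change how much there is to find. Excess CHD6, for example, strongly suppresses it, inviting a false negative. Blocking PARG only protects polymer that has already formed.

Whether your protein does this needs measuring. Blot total PAR from cells expressing the fusion or GFP alone after one hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. If induction holds up, keep your plan.

If it collapses, provide the polymer yourself. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin, quench with 80 µM biotin, and wash. Lyse untreated, transfected cells with protease, PARP and PARG inhibitors. Rotate 2 mg of extract with 5 µL of beads for two hours at 4°C, wash, elute in hot SDS buffer, and probe for GFP.

Look for capture on PAR beads only. GFP alone should bind neither resin, and a negative counts only if a known binder, such as GFP-CHD4, works.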